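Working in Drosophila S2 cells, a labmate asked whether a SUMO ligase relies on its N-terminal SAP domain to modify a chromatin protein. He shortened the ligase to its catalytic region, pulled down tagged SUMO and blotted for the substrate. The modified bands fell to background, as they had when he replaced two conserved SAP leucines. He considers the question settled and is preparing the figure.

Both constructs could fail with the SAP domain being dispensable. The leucine substitutions may leave a misfolded obstacle attached, and the truncation also removes connecting sequence that may hold the substrate.

He should drop only the annotated SAP fold, sparing all connecting sequence, then measure binding and SUMOylation against wild-type, inactive and vector controls. Preserved function at equal expression would outweigh both earlier failures. Another failure would need folding checks and different cut sites. Evidence for this problem comes from limited ubiquitin work, so his own comparison must decide.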